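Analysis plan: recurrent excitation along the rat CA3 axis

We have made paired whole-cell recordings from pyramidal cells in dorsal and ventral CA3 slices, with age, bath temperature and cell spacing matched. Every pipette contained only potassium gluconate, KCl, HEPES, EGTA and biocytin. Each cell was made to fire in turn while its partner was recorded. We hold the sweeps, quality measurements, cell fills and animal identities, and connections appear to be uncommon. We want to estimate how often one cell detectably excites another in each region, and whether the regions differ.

We will use the ordinary count of connections per tested direction. That count can fall severalfold short in CA3 when pipettes contain ATP and GTP, possibly because solution spilled during the approach suppresses transmission before recording starts. Such data call for an interleaved comparison with a nucleotide-free solution. Our pipettes held neither nucleotide, so this source of masking is absent, and we need no extra group or correction.

1. We will apply the same limits on noise, access resistance and drift to both regions, before scoring responses. A direction will count as tested only if the source fired reliably and the target met those limits. A pair can supply two directions.
2. We will align each target's sweeps to the source's spikes and average them. A scorer blind to region will accept responses with a short, consistent latency, a fast rise and a slower decay.
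3. We will compare early and late sweeps for rundown, which can occur with this solution, and score the same early window in every recording.
4. For each region, we will calculate p = connections / tested directions and report both counts.
5. We will calculate the dorsal-minus-ventral difference. We will obtain 95% intervals by resampling whole animals, since pairs from one rat are not independent. If connections are too few for stable resampling, we will say that the comparison is inconclusive.
6. We will inspect the fills to confirm cell identity and to check whether axons were cut shorter in one region, which could create a difference by itself.

The report will state the internal solution, temperature and range of cell spacings. We will interpret the rates as estimates of local connectivity in slices, with the usual qualification that very weak synapses and those lost in slicing go uncounted.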